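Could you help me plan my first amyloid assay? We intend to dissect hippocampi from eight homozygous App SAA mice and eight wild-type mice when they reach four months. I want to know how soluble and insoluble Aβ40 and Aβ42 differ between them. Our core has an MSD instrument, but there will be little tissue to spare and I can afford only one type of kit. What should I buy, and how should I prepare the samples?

Buy the V-PLEX Aβ kit with 4G8 detection. The catalog may steer you toward 6E10, because your mice carry the Arctic mutation within the stretch that 4G8 recognizes. That reasoning would cost you sensitivity: in brain of this genotype and age, the 4G8 kit detects Aβ better. I can't give you a firm margin or mechanism, but you need neither to place the order. The same kit will read the mouse Aβ in your controls.

1. Homogenize each hippocampus in Tris-buffered saline plus protease inhibitors, keeping the buffer volume per milligram constant.
2. Spin at 4°C for an hour at 100,000 g, and save the supernatant.
3. Homogenize what remains in 5 M guanidine, 50 mM Tris, pH 8.0. Give it three hours at room temperature, then spin at 4°C for 20 minutes at 20,800 g and collect the liquid.
4. Put the saline supernatant on the plate neat. Dilute the guanidine extract 1:20, for example 10 µL into 190 µL of Diluent 35.
5. Pool a little extract and split it three ways. Leave one portion alone, add synthetic Arctic Aβ40 and Aβ42 to another, and add the same amounts of the mouse peptides to the third. Compare the increases before you compare concentrations between your groups. If they disagree, start by reading each genotype against standards made from its own peptides.
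6. Divide Aβ42 by Aβ40 for every sample. Anything that scales both signals alike disappears from that number.

Expect your knock-ins to show lower Aβ40 and a higher ratio in both fractions, with Aβ42 raised in the insoluble one only. The Aβ40 drop could be a true effect of the Austrian mutation or could reflect poorer binding by 4G8, so describe it as a lower reading. Run everything on the 4G8 kit, and plot the ratios next to the concentrations.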